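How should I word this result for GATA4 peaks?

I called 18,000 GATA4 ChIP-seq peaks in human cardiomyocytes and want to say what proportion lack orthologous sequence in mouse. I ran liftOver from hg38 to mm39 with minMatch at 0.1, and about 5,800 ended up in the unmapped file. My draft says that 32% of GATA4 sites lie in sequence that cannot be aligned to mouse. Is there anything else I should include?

An unmapped file arises when liftOver looks up your intervals in precomputed chains and finds no acceptable placement. Those chains reflect one pipeline's anchoring and filtering choices. Another pipeline will align regions they omit, so your 32% is probably too high, even at that permissive setting.

Query all 18,000 peaks against an independently built multispecies alignment, such as Ensembl EPO for mammals, on matching assemblies. Avoid alignments made from the same chains. Count a hit whenever at least one peak base pairs with a mouse base rather than a gap. Then count the peaks that both sources failed to place, divide by 18,000, and report that as "not alignable by either method."

EPO alone may also miss about a third, but it need not be the same third. Your figure could fall by around half, although that expectation has little validation and cannot replace the query. Check that shared hits land at the same locus and that a sample of rescued peaks has the expected neighboring genes. Until then, write "not mapped by liftOver."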